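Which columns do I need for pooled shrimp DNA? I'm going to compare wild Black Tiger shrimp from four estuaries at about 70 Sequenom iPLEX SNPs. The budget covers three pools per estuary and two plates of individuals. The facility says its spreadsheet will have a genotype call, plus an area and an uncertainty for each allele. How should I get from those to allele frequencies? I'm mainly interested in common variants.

In these shrimp, homozygote clusters can become much more compact when each area has its own uncertainty subtracted, yet heterozygotes stay nearly where they were. So you need the uncertainty columns in the calculation itself. Simply dividing raw areas can pass needless scatter into your calibration.

For every individual and pool, take x = area_A − uncertainty_A and y = area_B − uncertainty_B. Remove faint assays, for instance where x + y is under 3, and replace leftover negatives with zero. Your B proportion is then p = atan2(y, x)/(π/2), working in radians.

Next, group your individuals by call and get the mean and standard deviation of p at each SNP. Don't assume AA now lands on 0 and BB on 1. Some means remain about a quarter of the scale away, and the familiar heterozygote correction can't deal with that.

Calibrating on all three means gives frequencies that closely follow those from genotyping the members individually. Favour SNPs with well-separated clusters, join (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1) with straight lines, and read off each estuary pool, clamping at 0 and 1.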